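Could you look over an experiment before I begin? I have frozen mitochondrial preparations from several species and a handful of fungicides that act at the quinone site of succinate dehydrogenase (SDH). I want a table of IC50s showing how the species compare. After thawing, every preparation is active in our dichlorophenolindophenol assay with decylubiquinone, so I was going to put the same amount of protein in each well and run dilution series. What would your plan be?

I would change the readout to succinate:cytochrome c reductase and add no quinone at all. Your decylubiquinone would compete with the fungicides and hide some of their potency. Simple competition multiplies Ki by (1 + [Q]/Km) to give the IC50, and that factor can vary with species. The cytochrome c reaction runs on the quinone already in your membranes.

Set aside equal protein, too. IC50 moves with the amount of active enzyme, so bring all preparations to about the same uninhibited SDH activity.

For the medium, use 10–25 mM phosphate at pH 7.4–7.8, 0.1 mM EDTA, 10 mM succinate, 0.3–1 mM cyanide and 3 µM rotenone, without antimycin. Let the mitochondria sit with succinate, and then with fungicide at a fixed DMSO level. Go from nanomolar to a few hundred micromolar where solubility allows. Begin the reaction with 40–50 µM oxidized cytochrome c and read the rise at 550 nm. Correct for the rate left in 10–20 mM malonate, then fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 as the solvent-only rate and h as the slope.

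Your signal now depends on complex III, which some fungicides also inhibit. For every compound in every species, therefore, repeat the series using about 20 mM glycerol-3-phosphate in place of succinate. It feeds the same endogenous quinone and complex III while avoiding SDH. When SDH is responsible, this IC50 is usually more than ten times higher.

Should that control show inhibition, assay its dehydrogenase separately, along with antimycin-sensitive decylubiquinol:cytochrome c reductase. Treat the latter IC50 as approximate, since you must supply quinol. Flag any entry whose control IC50 approaches the succinate value as possibly involving both complexes.

I cannot say how large the bias in your original design would be. You can gauge it by putting about 80 µM decylubiquinone into partly inhibited and vehicle wells and seeing how far percent inhibition declines.

Label the table as coupled-pathway IC50s, and avoid inferring whole-animal toxicity from it. You would need a defined quinone titration to obtain Ki, to study purified enzyme, or to handle a defective or more sensitive complex III.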